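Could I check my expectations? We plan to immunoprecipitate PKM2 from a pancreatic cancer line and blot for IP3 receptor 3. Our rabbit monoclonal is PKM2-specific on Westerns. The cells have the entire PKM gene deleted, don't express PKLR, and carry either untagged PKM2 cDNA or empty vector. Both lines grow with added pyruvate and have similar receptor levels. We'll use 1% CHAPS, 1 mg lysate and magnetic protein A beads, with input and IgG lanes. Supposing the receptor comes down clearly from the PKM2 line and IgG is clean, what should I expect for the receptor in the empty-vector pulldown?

Your forecast turns on whether the receptor has any route onto the beads without PKM2. The most obvious would be a related protein captured by the antibody, since specificity on a Western doesn't guarantee specificity against folded proteins. However, deleting the entire PKM gene removes PKM1 as well as PKM2, and PKLR isn't expressed, so the credible relatives are gone. The rescue is untagged, which also leaves no tag to recruit partners of its own.

The detergent deserves a thought, because CHAPS can preserve lipid-associated assemblies, and a huge tetrameric membrane channel can be carried along in poorly solubilised material. But that material, or receptor sticking directly to protein A beads, should also appear with control IgG. Your clean lane, from the same amount of lysate, argues against both.

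Losing pyruvate kinase will alter metabolism, and added pyruvate shifts redox balance and scavenges peroxide as well as feeding the cells. Those changes could influence a redox-sensitive receptor. Still, both lines receive the supplement and contain similar amounts of receptor, and neither change offers an evident way to make it bind this particular antibody. A missing band therefore couldn't be blamed on missing input.

That leaves the monoclonal happening to recognise the native receptor, or an unrelated protein bound to it. Control IgG cannot exclude this, because its binding site is different. It would require a coincidental epitope, though, and nothing you describe points to one. It is a small residual risk, and your empty-vector pulldown is already the right test for it.

You should expect the receptor to be absent from that pulldown, or as faint as in the IgG lane, while remaining clearly visible in the input. I'm fairly sure of that outcome and would run the experiment as designed. It would show that recovery of the receptor depends on PKM2, supporting an association in the lysate, whether through direct contact or a bridging partner.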